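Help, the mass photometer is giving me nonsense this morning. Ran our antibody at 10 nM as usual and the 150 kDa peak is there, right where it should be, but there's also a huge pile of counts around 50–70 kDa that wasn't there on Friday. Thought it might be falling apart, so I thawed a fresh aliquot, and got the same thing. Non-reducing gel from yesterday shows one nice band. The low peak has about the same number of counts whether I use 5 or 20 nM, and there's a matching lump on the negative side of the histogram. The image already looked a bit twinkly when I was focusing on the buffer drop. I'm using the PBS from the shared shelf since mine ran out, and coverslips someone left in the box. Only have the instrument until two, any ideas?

Your antibody is almost certainly fine. A peak that ignores concentration and is mirrored at negative mass is background, most likely particles in the shared PBS, with dirty coverslips next.

Record a minute of buffer alone, then compare fresh, 0.22 µm filtered PBS on the same coverslip in a new well. If the peak vanishes, remake your dilutions in that. If it stays, rinse new coverslips alternately with ultrapure water and isopropanol, finish with water, blow dry with clean nitrogen and use a fresh gasket.

If clean blanks still twinkle, clean the objective, apply bubble-free oil and check for vibration.

Should two o'clock loom, run at 20 nM and save a matching blank. The 150 kDa mass should be usable, but repeat any purity measurements.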